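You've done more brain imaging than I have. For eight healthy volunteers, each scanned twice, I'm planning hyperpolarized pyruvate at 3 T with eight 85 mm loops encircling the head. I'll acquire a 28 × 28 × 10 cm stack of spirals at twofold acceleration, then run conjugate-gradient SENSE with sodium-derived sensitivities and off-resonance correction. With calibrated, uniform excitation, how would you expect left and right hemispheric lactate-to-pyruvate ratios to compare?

I find it easiest to follow a pyruvate molecule. From dissolution onward it loses polarization, through quality checks, transfer and injection, but that history is common to both hemispheres. It passes through the heart and lungs, then reaches the two sides of a healthy brain almost simultaneously. Over the next tens of seconds it either stays in the blood or crosses into tissue, where its label exchanges into lactate. Transport, lactate pools and relaxation are broadly symmetric, and uniform excitation spends its magnetization equally on both sides. It is therefore measured at the same metabolic stage on the left and right.

Could the reconstruction put its signal in the wrong place? Twofold undersampling costs some signal-to-noise, but eight loops around the head should unfold it with only modest extra noise amplification, mostly centrally. Sodium and carbon frequencies differ by about 5%, so their receive patterns should be close. Pyruvate and lactate also share the same receive sensitivity, which cancels in their ratio. Residual aliasing does not cancel, and bright vascular pyruvate could disturb individual voxels. To shift a whole hemisphere's ratio by 10%, though, I would need a one-sided error of about a tenth of its summed signal. That seems unlikely with this geometry and off-resonance correction.

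I also consider the molecule that never leaves the blood. Pyruvate in the venous sinuses lowers the apparent ratio nearby, and transverse sinus drainage is often asymmetric. That is a local effect, which matched tissue regions excluding the large vessels should keep small.

I would expect the left and right lactate-to-pyruvate ratios to be closely matched, with no consistent side preference across the eight volunteers. As a rough estimate, individual differences should fall within 5 to 10%, smaller than the variation between people and probably between visits. I would calculate each ratio from signals summed over the same time window in mirrored regions.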